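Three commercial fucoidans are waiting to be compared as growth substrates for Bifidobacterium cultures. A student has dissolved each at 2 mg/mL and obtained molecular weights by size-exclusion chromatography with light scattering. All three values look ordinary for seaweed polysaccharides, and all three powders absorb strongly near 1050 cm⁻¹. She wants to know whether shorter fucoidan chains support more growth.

Light scattering depends on molar mass, concentration and optical contrast, and none of these identifies a substance. Likewise, absorption near 1050 cm⁻¹ comes from bonds shared by polysaccharides and mannitol. A powder lacking fucoidan can therefore pass both measurements, and its mannitol or glucose might feed bacteria.

Identity must instead follow from what distinguishes fucoidan, which is abundant fucose together with sulfate.

Bound fucose must be released before it can be counted. Hydrolyze 10 mg of each lot in 2 M trifluoroacetic acid at 120 °C for two hours. After drying, redissolving and filtering, quantify fucose, glucose, mannitol and uronic acids per gram against standards, using anion-exchange chromatography with pulsed amperometry.

Sulfate follows from combustion analysis. A 100 g portion holds %S/32 moles of sulfur and, assuming six-carbon residues, %C/72 moles of sugar. If all sulfur is bound sulfate, dividing gives 2.25 × (%S/%C) sulfates per sugar. An infrared band at 1210–1260 cm⁻¹ should corroborate it.

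Only lots with both features belong in her comparison, and three products can at most suggest a size trend.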